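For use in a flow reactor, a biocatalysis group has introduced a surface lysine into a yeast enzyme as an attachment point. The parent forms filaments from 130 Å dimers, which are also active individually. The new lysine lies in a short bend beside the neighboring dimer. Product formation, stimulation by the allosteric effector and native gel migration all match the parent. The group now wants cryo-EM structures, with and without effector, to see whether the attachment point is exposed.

Locate the lysine on the parent filament structure, and if it belongs to the interface, plan to pick free dimers first. Include residues that reorient during assembly or support backbone contacts, even outside the main joining loop.

The reason follows from what each measurement counts. Suppose each junction holds with probability p. In a simple chain model, the mean length is 1/(1 − p) dimers, so long filaments require nearly every junction to hold. A substitution is repeated at every junction and can shorten chains drastically. An activity assay counts working sites, which remain when chains break. A gel shows oligomers under its own conditions, which need not match those in ice. Both can look normal while a tracer has almost nothing to find. The remaining steps follow from this.

1. Lost contacts can reduce stability, so measure ΔTm = Tm(variant) − Tm(parent), including a nonpolymerizing control if available. If heat relieves autoinhibition, also compare the preheating temperatures that give half-maximal activation. Decreases are warnings without a cutoff, because destabilized domains produce them too.

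2. Weak junctions leave mainly single blocks, so blob-pick at dimer size. Use a box 1.5–2 times the longest axis, here 195–260 Å. Add a larger pick for dimer pairs, and impose no helical symmetry.

3. The value of p is unknown, and some interface variants still polymerize. Inspect raw micrographs and reference-free classes, and add tracing only if filaments appear.

4. Grid preparation can also remove filaments, so freeze the parent at the same concentration in the same buffer. A concentration series or mass photometry helps distinguish weak association from grid damage.

5. Ligands can change assembly or precipitate the protein. Check solubility with effector, then screen that condition separately.

Direct imaging support for this approach is preliminary. It predicts neither exact populations nor behavior in the reactor, so let the screening images settle the workflow.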